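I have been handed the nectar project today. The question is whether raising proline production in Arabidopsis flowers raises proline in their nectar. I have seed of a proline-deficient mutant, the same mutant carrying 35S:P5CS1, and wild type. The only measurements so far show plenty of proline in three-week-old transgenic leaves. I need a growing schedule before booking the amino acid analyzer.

Those leaf values cannot tell me what the flowers will contain. This kind of construct can go quiet as flowering begins, so unchanged nectar might simply mean that floral proline never rose. I could throw out lines that fade, but that might be all of them.

My instinct is to avoid stress in a proline experiment, yet mild salt can bring floral proline back. I will give 100 mM NaCl, or 5.84 g per liter, twice a week from flowering onset through the last collection. Each genotype also gets a plain-water set. Since salt induces native P5CS1, I must judge the transgene against the salted untransformed mutant.

Before interpreting nectar, I need at least three inflorescence samples per group, with salted transgenics well above salted mutants and near unstressed wild type in free proline. I will collect only from flowers formed under treatment, reduce the dose if wild-type pollen deteriorates, and check promoter location by GUS staining.

Support for this regime is thin and does not extend to nectar. Salted wild type will help reveal direct effects on secretion.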